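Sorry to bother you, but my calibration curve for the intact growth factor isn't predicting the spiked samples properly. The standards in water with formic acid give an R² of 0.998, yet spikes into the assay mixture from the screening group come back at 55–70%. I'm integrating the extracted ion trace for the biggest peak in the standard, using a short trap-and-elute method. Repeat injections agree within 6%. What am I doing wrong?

Your standards are in a different matrix from your samples, and that's almost certainly the problem. The good R² and repeatability show that the method is precise, but they can't reveal this bias. Make the curve in blank assay mixture, and sum the main charge states instead of integrating just one.

There are three likely contributors:

1. Something may be eluting with the protein and suppressing it. Detergents and carrier proteins such as BSA stick to a trap and come off with your analyte in a fast elution. Ask the screening group for the full recipe, then try a shallower gradient or a fivefold dilution.

2. The signal may have moved out of your extracted ion window. Residual DMSO or other additives can shift the charge envelope, salts form adducts, and DTT or TCEP can reduce the disulfides found in many growth factors. Compare the full spectra and deconvolved masses in your existing files first. If summing the envelope restores recovery, you have your answer. A longer wash to waste helps with DMSO and salt.

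3. Protein may be lost before it reaches the source. Growth factors stick to plastic, especially at neutral pH, and high organic content can cause breakthrough on the trap. Use low-binding plates, acidify promptly, and dilute to below about 5% organic before loading.

If the spectra don't settle it, compare your usual spike with one added to already acidified mixture just before injection, and run a fivefold dilution too. Better recovery from the late spike points to handling losses, while better recovery after dilution points to suppression or poor trapping.

Check the new curve with independent low, middle and high spikes, aiming for 85 to 115%. If recovery varies between batches of mixture, add an isotope-labelled or closely related protein as an internal standard, or use standard addition if you have only a few samples.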